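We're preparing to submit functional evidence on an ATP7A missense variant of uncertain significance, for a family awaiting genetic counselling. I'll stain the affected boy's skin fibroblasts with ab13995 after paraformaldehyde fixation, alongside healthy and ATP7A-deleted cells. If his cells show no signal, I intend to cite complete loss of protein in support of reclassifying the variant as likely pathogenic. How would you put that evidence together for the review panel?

Get a Western blot before claiming protein loss, because roughly a third of unstained missense fibroblast lines have a normal ATP7A band. Measuring mRNA won't settle it.

Run his lysate beside the healthy and deleted cells, with GAPDH as a loading control. If his band is missing and the controls behave, submit "no detectable protein". If it is weak, report reduced protein. If it is normal, write "protein present, location unresolved", which does not make the variant benign. In that case, drop the protein-loss argument and build the submission on other evidence.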